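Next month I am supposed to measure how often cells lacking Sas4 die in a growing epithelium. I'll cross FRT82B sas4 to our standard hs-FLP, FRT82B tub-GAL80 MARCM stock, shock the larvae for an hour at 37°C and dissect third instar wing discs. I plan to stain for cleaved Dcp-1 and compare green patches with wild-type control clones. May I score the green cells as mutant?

The place where I would distrust this cross is the larval central brain. Neuroblasts there can let an intact tub-GAL80 fall silent, producing labeled lineages that are still heterozygous. For a brain experiment I'd want a second GAL80 copy, counts from unshocked siblings and a separate test of genotype before believing a healthy-looking clone.

But I am dissecting wing discs, where that background is rare. The exception is a tub-GAL80 insertion at 82A1, and the standard stock carries its GAL80 elsewhere, distal to FRT82B. With this cross, disc clones depend on the heat shock and lack centrosomes, as sas4 mutant cells should. Whatever makes neuroblasts prone to the problem, it gives me no reason to rebuild a stock for disc work, and I'll be making no claim about brains.

So I will take GFP as the mark of mutant cells. I'll shock the mutant and control crosses at the same age, outline the green patches in the wing pouch and compare Dcp-1 staining per unit of clone area.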